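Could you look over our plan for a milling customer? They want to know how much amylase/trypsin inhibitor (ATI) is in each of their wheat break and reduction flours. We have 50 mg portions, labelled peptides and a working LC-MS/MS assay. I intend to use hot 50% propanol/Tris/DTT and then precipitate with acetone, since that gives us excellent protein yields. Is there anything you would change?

I would extract each portion twice with 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8, 30 minutes, room temperature), then vacuum-dry the pooled supernatants for digestion. Expect more total ATI that way. These salt-soluble proteins barely register in bulk yield, and your workflow tends to under-recover the inhibitors 0.19, 0.53 and WASI without improving the CM types. Labelled peptides cannot correct that shortfall. Findings vary among laboratories, so try both preparations on replicate portions of one break flour and one reduction flour, and compare the inhibitors individually.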